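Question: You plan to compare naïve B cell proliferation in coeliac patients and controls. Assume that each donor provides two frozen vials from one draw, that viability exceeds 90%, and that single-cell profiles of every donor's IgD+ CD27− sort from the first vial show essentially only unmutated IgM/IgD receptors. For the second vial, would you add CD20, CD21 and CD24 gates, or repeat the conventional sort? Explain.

Model answer: Surface phenotype is being used to infer a cell's past. Where that inference fails more often in one group, differences in population makeup can be mistaken for differences in behaviour. Memory cells can fall within the naïve gate, and estimates of how often are inconsistent, so each comparison needs evidence beyond the sorting markers.

For proliferation to be distorted, appreciable numbers of memory cells must actually be collected. They would reveal themselves through mutated receptors, and these are essentially absent in every donor, with the same blood and the same gate. The independent check is already satisfied.

I would repeat the conventional sort. The extra gates are an option for demonstrated contamination, supported only computationally, and here they would throw away useful cells.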